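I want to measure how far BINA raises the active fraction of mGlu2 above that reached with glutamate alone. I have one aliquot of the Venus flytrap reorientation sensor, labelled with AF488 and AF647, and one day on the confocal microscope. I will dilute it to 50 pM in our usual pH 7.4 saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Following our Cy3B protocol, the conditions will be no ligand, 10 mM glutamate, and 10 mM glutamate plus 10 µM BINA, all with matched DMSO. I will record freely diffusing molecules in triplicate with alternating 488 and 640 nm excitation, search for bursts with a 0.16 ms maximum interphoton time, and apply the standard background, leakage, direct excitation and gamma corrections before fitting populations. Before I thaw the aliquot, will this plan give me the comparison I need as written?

At 50 pM, my receptor will be outnumbered 200,000 to one by BINA and about a million to one by each detergent. The detergents and CHS can influence mGlu2's conformational balance, but this is our usual mixture and it is constant across conditions, as is the DMSO. Glutamate at 10 mM is saturating, so small pipetting differences will not pass for modulation.

What the Cy3B protocol cannot tell me is how these solutions look under 488 nm light. Blue excitation generally draws more fluorescence from organic additives and their impurities than green does. BINA's aromatic core should absorb mainly in the ultraviolet, but at this excess, a feeble emission or a bright impurity at ten parts per million could rival my sensor. BINA is also hydrophobic, so it can gather in micelles or aggregates that cross the focus as particles. Detergent impurities could do likewise, although only BINA's contribution would be confined to the very condition I am testing.

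Would my corrections cope? Background subtraction removes a steady average, but cannot remove individual flashes. My 0.16 ms limit corresponds to about six thousand counts per second, so background approaching that rate would also create or lengthen bursts. Alternating excitation lets me reject events without an acceptor, yet stray photons arriving during a real burst remain. They would fall mainly in the donor channel and lower apparent FRET. Since flytrap reorientation on activation also lowers this sensor's FRET, I could overestimate BINA's effect, or blur the populations beyond fitting. Triplicates would faithfully repeat the error.

I do not know that the background will be this large, but the plan as written cannot exclude it, and finding out costs no protein. I will keep the aliquot frozen while I record all three complete solutions without receptor, using identical laser powers and burst criteria. If they give low, similar count rates and negligible bursts, I will thaw and proceed. Otherwise, I will save the sensor until I have cleaner reagents.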